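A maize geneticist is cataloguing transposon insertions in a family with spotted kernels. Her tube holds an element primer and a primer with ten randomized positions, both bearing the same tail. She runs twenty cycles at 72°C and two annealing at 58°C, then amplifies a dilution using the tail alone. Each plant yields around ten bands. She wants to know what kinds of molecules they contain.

A molecule amplifies in round two only if both ends have acquired the tail, which happens mainly by two routes.

First, T element ends copied for L stringent cycles yield T × L singly tailed strands. If the degenerate primer primes a site with probability p, junctions number about T × L × p.

Second, any of N genomic site pairs can be primed twice, giving about N × p² background molecules.

Round two roughly preserves their ratio:

junctions / background ≈ (T × L) / (N × p).

For illustration, take T × L = 1,000 and N = 100,000. Counting sites alone predicts a hundredfold excess of background, but silently assumes p = 1. The routes actually tie at p = 1%, and junctions lead tenfold at 0.1%. A small p is plausible because the primer is split among a million variants. Every additional permissive cycle raises the cumulative p, so she should keep to between one and three.

She should therefore expect junctions. Since p is unmeasured, she should verify that neither first-round primer alone yields bands and that cloned products contain element sequence beyond the primer.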